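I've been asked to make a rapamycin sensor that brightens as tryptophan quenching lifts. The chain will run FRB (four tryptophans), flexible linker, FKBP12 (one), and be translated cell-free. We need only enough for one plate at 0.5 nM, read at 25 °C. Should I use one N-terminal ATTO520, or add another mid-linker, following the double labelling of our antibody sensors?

Suppressing two amber codons would cut the yield, but one plate takes so little protein that I can ignore that.

What needs thought is that the second option darkens the resting state without providing a way to undo the darkening. A switch reports only the difference between its states, so quenching that persists in both earns nothing.

Here binding eases tryptophan quenching, but two dyes on this chain may go on quenching each other regardless. That explanation is unproven, though the mid-linker dye does lower the rapamycin response. I would be working harder for a smaller signal.

Extra quenching helps only if binding releases it, whatever double labelling does for antibodies. I'll use one amber codon in a short N-terminal tag to carry ATTO520, then about eight flexible residues, then FRB, keeping the tryptophan-rich domain beside the dye. About fifteen flexible residues, unlabelled, will lead to FKBP12 and a C-terminal purification tag.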